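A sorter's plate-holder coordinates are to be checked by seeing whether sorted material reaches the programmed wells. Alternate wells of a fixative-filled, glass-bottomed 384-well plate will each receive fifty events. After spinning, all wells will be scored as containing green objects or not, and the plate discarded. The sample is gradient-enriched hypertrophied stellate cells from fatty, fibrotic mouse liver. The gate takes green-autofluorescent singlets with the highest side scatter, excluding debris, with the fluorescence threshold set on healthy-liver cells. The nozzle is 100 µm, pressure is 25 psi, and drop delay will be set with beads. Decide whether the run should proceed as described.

Fifty events go into each programmed well, and the score is only whether anything green is there. I can therefore afford to lose most of the material, provided something visible remains where the drops landed.

Starting in the liver, a fatty, fibrotic digest will contain autofluorescent macrophages and lipid-rich fragments, and some may survive the gradient and enter a high-scatter gate. A threshold set on healthy cells won't guarantee stellate identity. But a green contaminant marks a well as usefully as a stellate cell, and nothing is being cultured or profiled afterward.

At the nozzle, enlarged, lipid-laden cells could rupture, even through 100 µm at 25 psi. That would matter for recovering intact cells. Here, fragments created at the nozzle should largely travel in the drop that would have carried the cell, and they still count as green objects. Large cells can also disturb breakoff or arrive slightly out of step with a bead-derived delay. That mainly reduces yield, and even ninety percent loss would leave about five events per well. Some spray is possible, but scattered strays would look different from a displaced pattern.

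Once in the well, the material could float instead of reaching the glass. Free lipid droplets might, and stellate cells do rise in density gradients. However, gradient medium is denser than ordinary aqueous fixative, and these cells are normally pelleted from buffer after enrichment. I would expect enough cells or nucleated remnants to spin down. Vitamin A fluorescence bleaches readily, but that is chiefly an ultraviolet-excited signal, whereas these events were selected for green emission, which aldehyde fixation is unlikely to erase.

Finally, every well is scored, so the unprogrammed wells reveal both background and misdirected material. An offset would show up as green objects in the wrong wells or a missing edge row or column. A wholesale loss of material would give an empty plate, which could not be mistaken for correct alignment.

None of these losses is likely to change the pattern being tested. The run should proceed as described.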